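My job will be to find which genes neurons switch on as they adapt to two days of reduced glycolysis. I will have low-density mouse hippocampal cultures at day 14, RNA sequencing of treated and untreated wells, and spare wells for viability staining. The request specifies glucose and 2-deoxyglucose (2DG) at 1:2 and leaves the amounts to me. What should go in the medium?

Most people would try a dilute mixture to spare the cells. But at 1:2, death rises as both sugars fall, so I could end up sequencing dying neurons.

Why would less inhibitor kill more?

Nobody knows. The evidence is limited, supporting a direction but no threshold, and tolerating low glucose alone doesn't clear a mixture.

I'll start with 10 mM glucose and 20 mM 2DG, which leaves survival at control levels. I'll sequence only once my survival counts match normal-medium and glucose-matched mannitol controls, and two-hour NADH/NAD+ falls below the latter's.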